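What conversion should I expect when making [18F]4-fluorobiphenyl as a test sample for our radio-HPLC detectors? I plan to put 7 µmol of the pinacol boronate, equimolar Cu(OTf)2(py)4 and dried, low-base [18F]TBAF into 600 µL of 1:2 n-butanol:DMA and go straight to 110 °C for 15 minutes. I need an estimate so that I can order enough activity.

Steric hindrance is the first thing to ask about with these labelings, but your para isomer has nothing beside the boron. What complicates the estimate is that everything enters the vial at once. An ingredient list doesn't fully specify a metal-mediated reaction, since the metal may work better after time with just one of its partners. Identical amounts can therefore give quite different conversions.

In this chemistry the partner to supply first is fluoride, probably because a copper–fluoride complex eases transfer of the aryl group from boron. You allow no separate time for that. As written, budget for something like 40%, treating that as a loose guide because the evidence covers very little substrate variety. You could easily end up ordering twice the activity you need, or blaming the small precursor charge.

Adding the boronate last can bring conversion to around 80% with the same materials. Dissolve the dried fluoride in 200 µL of n-butanol and stir it with the copper, in 100 µL of DMA, for 5 minutes at room temperature. That wait costs only about 3% in decay. Follow with the boronate in 300 µL of DMA, and heat as planned. Isolated yield will be lower than conversion, so base your standing order on a few pilot runs made with this pre-stir.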